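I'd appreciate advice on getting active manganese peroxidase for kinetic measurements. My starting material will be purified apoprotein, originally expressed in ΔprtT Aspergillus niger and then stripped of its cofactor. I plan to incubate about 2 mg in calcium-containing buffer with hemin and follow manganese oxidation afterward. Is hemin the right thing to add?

It is. Doubts about heme supplements apply to growing ΔprtT cultures, where heme-free soy or milk can boost this enzyme as much as hemoglobin does. That outcome varies among labs and needs checking in each strain. You have purified apoprotein in buffer, with no cells to make heme, so the cofactor must come from you.

Add freshly dissolved hemin in slight molar excess and incubate in the cold. Remove unbound hemin on a desalting column, and assay alongside a hemin-only sample treated identically. Go ahead with the reconstitution.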